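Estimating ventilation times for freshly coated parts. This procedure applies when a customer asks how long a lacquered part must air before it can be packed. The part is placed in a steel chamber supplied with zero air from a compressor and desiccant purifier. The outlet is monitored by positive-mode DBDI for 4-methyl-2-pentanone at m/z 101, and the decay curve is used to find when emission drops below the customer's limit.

A hasty reading could clear parts too early, because very dry air makes this ketone mostly fragment, leaving little m/z 101.

1. Bubble carrier through pure water (850 of about 1100 sccm total), since moisture preserves MH⁺. Add it after the chamber so that drying is unaffected.
2. Equilibrate for at least 8 minutes to let conditions settle.
3. Verify that a standard gives mainly MH⁺, because the minimum water needed is unknown.
4. Hold humidity steady through calibration and monitoring, since it changes the response. Calculate ventilation times only from these runs.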